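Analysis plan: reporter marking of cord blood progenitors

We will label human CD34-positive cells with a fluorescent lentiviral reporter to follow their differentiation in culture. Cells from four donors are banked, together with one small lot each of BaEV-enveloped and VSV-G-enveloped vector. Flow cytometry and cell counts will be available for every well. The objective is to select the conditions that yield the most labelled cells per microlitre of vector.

The principal factor will be medium viscosity, since raising the dose alone spends vector inefficiently. In primary NK cells, 24 hours in methylcellulose at about 3 cP improves BaEV transduction roughly five- to eightfold without evident toxicity. That exceeds the gain from commercial enhancers, which add nothing further and will be omitted. Evidence in blood stem cells is preliminary, so we will not assume the same gain.

We will calibrate methylcellulose by viscometry at 37°C and split each donor among unthickened medium and final viscosities of 2, 3 and 5 cP, bracketing the expected intermediate peak. Both envelopes will be tested at descending doses to avoid saturation. All wells will be washed at 24 hours.

The primary endpoint will be viable reporter-positive cells per microlitre of vector on day nine, because pseudotransduction inflates earlier readings. We will report each donor's thickened-to-unthickened ratio alongside percentage positive, viability and colony formation. The benefit appears to require the envelope's receptor, so a null result will prompt checks of receptor expression and actual viscosity.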